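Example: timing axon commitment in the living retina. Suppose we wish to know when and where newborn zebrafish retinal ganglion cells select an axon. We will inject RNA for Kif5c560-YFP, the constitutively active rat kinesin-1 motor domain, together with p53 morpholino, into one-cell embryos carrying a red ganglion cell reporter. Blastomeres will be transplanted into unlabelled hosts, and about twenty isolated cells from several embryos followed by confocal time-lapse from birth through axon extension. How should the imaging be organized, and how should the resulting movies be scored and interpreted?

I start with what the YFP reports: a motor that walks towards microtubule plus ends and collects where the tracks favour it. Would a rat motor read zebrafish tracks? Tubulin and kinesin-1 motor domains are highly conserved, and this truncated construct needs no cargo adaptor, so a mismatch large enough to redirect it is unlikely. Each movie also shows whether it ends up in the morphologically identifiable axon.

What else could make a bright tip? A swelling holds more of any fluorescent protein. Without selective accumulation, I would see YFP broadly following the red signal as the process changes shape. I would therefore score enrichment relative to red and to the soma, allowing for a membrane reporter's different geometry. Volume alone is unlikely to explain a strong, persistent concentration in one tip.

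Too much motor could also disturb outgrowth, but that would have to shift axon timing noticeably, which I can check against reporter-only transplants. I would use the lowest RNA dose that remains visible on the second day.

I think the plan is sound. I would image anaesthetised, pigment-suppressed embryos at 28.5°C from roughly 28 to 30 hours post-fertilisation, collecting two-colour stacks spanning the retina about every 5 to 10 minutes for 12 to 16 hours. For each cell, I would mark terminal division, first YFP enrichment, stable enrichment, growth cone formation and sustained extension, confirming ganglion identity by an axon heading for the optic nerve. I would define stability beforehand, say three consecutive frames, record any later reversals, and align cells to extension onset, noting distance from the basal surface.

I expect accumulation to settle at the basal process tip shortly before extension and remain in the growth cone. I would read transient visits as uncommitted behaviour and lasting accumulation as an early marker of axon selection, without claiming that it causes the choice or proves irreversibility.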